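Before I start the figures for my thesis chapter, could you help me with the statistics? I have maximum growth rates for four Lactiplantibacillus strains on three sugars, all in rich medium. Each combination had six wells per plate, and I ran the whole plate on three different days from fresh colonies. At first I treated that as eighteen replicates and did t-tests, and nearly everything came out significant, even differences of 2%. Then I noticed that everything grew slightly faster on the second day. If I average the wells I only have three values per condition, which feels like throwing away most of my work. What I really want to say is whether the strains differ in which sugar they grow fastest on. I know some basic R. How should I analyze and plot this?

Average the six wells and run a two-way ANOVA with day as a block. You have three biological replicates, and treating wells as independent made your p-values too small. The wells aren't wasted, because they make each mean more precise, and blocking removes the shared day effect.

Make a data frame with 36 rows, with strain, sugar and day as factors, then run `fit <- lm(log(rate) ~ day + strain * sugar, data = d)` and `anova(fit)`. Logs make the comparisons proportional, and pooling across conditions gives you 22 residual degrees of freedom. Check `plot(fit)` for outliers and uneven spread.

The strain by sugar interaction tests whether strains respond differently to the sugars. It can be significant even when they all share a favorite, so load emmeans and run `pairs(emmeans(fit, ~ sugar | strain), type = "response", infer = TRUE)`. This gives growth rate ratios with Tukey-adjusted intervals within each strain. Your claim is supported if one strain is clearly fastest on one sugar and another on a different one. Where the interval for the top two includes 1, report them as unresolved. If that comparison matters, add days, using just three wells per condition.

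A mixed model on individual wells, with random effects for day and each day's strain and sugar combination, gives essentially the same answer. It is mainly worthwhile if well counts are very uneven.

For the figure, use one panel per strain, with sugar on the x axis and growth rate on the y axis. Show the three daily means as points, colored and joined by day, so readers can see whether the ranking repeats. With ggplot2, that is `ggplot(d, aes(sugar, rate, color = day, group = day)) + geom_point() + geom_line() + facet_wrap(~ strain)`. State in the caption that n = 3 independent experiments, each averaging six wells.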